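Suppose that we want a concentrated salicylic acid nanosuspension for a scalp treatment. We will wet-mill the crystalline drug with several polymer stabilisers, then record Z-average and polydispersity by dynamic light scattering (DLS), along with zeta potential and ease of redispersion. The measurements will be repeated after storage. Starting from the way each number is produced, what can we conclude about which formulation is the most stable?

A quick ranking on those numbers could award first place to a suspension that is growing large crystals. To see how, follow the signal.

DLS records fluctuations in scattered light as particles diffuse through a tiny volume of a usually diluted sample. The fit gives a diffusion coefficient D, which becomes an equivalent sphere diameter through d = kT/(3πηD), where k is Boltzmann's constant, T is absolute temperature and η is viscosity. Shape appears nowhere in the result. Large crystals scatter strongly, but sparse ones can settle or miss the measured volume, leaving the result to describe the prevailing nanoparticles. Zeta potential comes from motion in an electric field, and redispersibility tells us whether sediment breaks up. Neither reports crystal shape.

It follows that acceptable values cannot exclude needles. In concentrated azelaic acid with hypromellose and chitosan, needles do escape these measures, usually straight after milling below about 400 nm, and in coarser batches after warm storage. Whether salicylic acid behaves likewise is not established, so we must look, and no size cutoff can excuse a batch.

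Each step now follows. Micron-sized needles are optically visible, so examine every candidate at 200× and 500×. They can arise during preparation or later, so sample fresh and after ten days sealed at room temperature and 40 °C. They can settle, so redisperse first. Dilution can dissolve crystals and drying can create them, so use thin, undiluted films on sealed slides. Some crystals may simply have survived milling, so compare with unmilled suspension and day-zero images.

Needles longer than 2 µm mean rejection, though seeing them does not reveal how they formed. For a failed formulation, try gentler, cooler milling, which helps azelaic acid, and screen again. Keep inspecting the passing batches during longer storage, and rank only those by DLS drift and redispersibility.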